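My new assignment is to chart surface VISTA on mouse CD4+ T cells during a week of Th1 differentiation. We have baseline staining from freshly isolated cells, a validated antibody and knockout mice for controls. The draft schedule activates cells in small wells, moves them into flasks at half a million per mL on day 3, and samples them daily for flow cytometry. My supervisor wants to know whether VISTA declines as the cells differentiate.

Surface VISTA on cultured T cells can reflect how densely they were last seeded. Activated mouse CD8+ cells lose it within 24 hours below approximately three million per mL, yet keep it for at least 72 hours when dense. That evidence comes from one laboratory and has not been established for CD4+ cells. Still, if mine behave similarly, our day 3 transfer would create a decline that I could mistake for differentiation.

The most useful thing I can do is separate culture age from dilution.

1. I will divide one pool of day 3 cells among 0.5, 1, 2, 3 and 5 million per mL in flat-bottom 96-well plates, starting with 200 µL each. I will measure VISTA and viability beforehand, after 24 hours and on day 7, with knockouts setting the background.

2. If only sparse wells lose staining, I will run the time course at the lowest density that maintains signal and health. If staining is unaffected by density, ordinary splits will do. A similar decline in healthy cultures at every density would make differentiation a more credible explanation.

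3. Until I know, every wash or split ends at three million live cells per mL or above. Dividing the count by that concentration sets my volume limit, so 15 million cells fit in 5 mL or less.

4. I will skip the flasks. If I need larger wells, I will also aim for about two million cells per cm², calculated as concentration times volume over growth area, because cell contact might matter.

5. I will feed by exchanging some medium at a fixed volume, guided by yellowing and viability. Like the well volume and area matching, this is an extrapolation that I must check as I go.

6. I will match density across groups and stain promptly at each harvest, so that samples never wait for hours in dilute culture. Any later antibody treatment will need untreated companion wells for staining.

My final plot will mark every reseeding and its density.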